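A yeast microscopist would naturally assume that more staining for RPA, a protein that coats single-stranded DNA, means more trimming of broken DNA ends. Yet RPA also forms clumps of unknown nature, even in cells unable to trim. Whole-nucleus brightness should therefore exaggerate trimming.

A chemist may likewise take all the iron in a fluid to be magnetic particles. After warm citric acid treatment, much can be dissolved or fragmented, and hardly heats in an alternating field. Heating per gram of particles is then underestimated.

Each measurement responds to more than its intended target.

Exercise.

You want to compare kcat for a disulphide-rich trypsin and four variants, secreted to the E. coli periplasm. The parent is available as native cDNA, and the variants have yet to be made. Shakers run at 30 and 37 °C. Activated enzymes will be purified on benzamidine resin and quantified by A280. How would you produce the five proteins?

Solution. An indiscriminate signal is standing in for one component, so any other contributor will inflate the estimate. Poorly folded trypsin would absorb just as clumps glow and dissolved iron registers, making a sound variant seem slow. Unlike clumps, it cannot be seen and masked out.

In the related protease enterokinase, codon usage and expression temperature can alter apparent kcat severalfold even after active-site affinity purification, probably through misfolding. For trypsin this is a suspicion. Build all variants from the parent cDNA, altering only the necessary codons. Purify the parent from both temperatures, and adopt the one with higher specific activity throughout. Titrate active sites to see whether A280 overcounts, and calculate kcat as Vmax divided by site concentration.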